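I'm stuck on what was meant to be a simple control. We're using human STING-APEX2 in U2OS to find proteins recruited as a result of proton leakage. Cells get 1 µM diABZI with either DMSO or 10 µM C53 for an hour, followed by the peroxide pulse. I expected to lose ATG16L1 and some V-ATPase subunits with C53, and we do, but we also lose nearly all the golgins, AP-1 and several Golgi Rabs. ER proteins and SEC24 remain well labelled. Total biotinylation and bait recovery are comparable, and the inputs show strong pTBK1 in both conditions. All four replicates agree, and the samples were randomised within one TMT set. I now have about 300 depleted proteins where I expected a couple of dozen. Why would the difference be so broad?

Most likely, C53 has changed where your bait is. Added together with diABZI, it can trap STING in pre-Golgi puncta, which fits losing golgins, AP-1 and Golgi Rabs while keeping ER proteins and SEC24. Your 300 proteins would then mix lost Golgi neighbours with true leak-dependent recruits. Strong pTBK1 doesn't exclude this, since the trapped STING still activates TBK1.

The block may not occur in every setup, so image the bait with GM130 and SEC31 at 15, 30, 60 and 120 minutes, using vehicle, diABZI, C53 and both. Add fluorescent streptavidin after the pulse to see where labelling occurs. If STING looks perinuclear in both, use ERGIC-53 and Golgin97 to check for a subtler stall.

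Then give diABZI alone and add C53 or DMSO at the Golgi peak, usually around 60 minutes, before LC3 puncta form. Pulse at about two hours, when STING is on the post-Golgi vesicles where most lipidation occurs. Before another TMT run, confirm that STING reaches and leaves the Golgi in both arms and that C53 still suppresses LC3 lipidation.

Should localisation prove impossible to match, even with 1 to 5 µM C53, use SopF, which blocks ATG16L1 recruitment by the V-ATPase downstream of the leak, though it only reports on that branch.

Keep the current dataset, but don't call even ATG16L1 leak-dependent from it yet. Proteins that fall much further than the Golgi residents are your best candidates to retest.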